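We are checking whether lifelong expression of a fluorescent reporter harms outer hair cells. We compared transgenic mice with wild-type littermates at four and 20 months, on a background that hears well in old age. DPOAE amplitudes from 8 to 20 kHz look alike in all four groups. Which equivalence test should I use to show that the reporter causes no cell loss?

Run the equivalence test on cell counts. Applied to amplitudes, it can only establish that the emissions are similar. Old mice with good hearing can be missing about half to three quarters of the outer hair cells at a frequency's mapped location with little change in its DPOAE. Either genotype could therefore have considerable loss. Since the apex can go first, your low-to-middle test range is particularly weak reassurance.

Collect ears from all four groups, plus an intermediate age if possible. Stain whole mounts with phalloidin and myosin VI so that both genotypes are scored alike. Count outer and inner hair cells separately per 100 micrometers at matched positions from apex to base, sampling patchy stretches more heavily. For each old mouse and position, calculate 100 × density / mean young density of the same genotype. Compare genotypes against a margin chosen beforehand, with the mouse as the unit. Compare the young densities too, in case the reporter acts early.

Recheck surprising counts against the map and nearby fields, but do not let normal emissions overrule them. That rough range comes from limited evidence, and your wild types will show whether it applies to your background.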